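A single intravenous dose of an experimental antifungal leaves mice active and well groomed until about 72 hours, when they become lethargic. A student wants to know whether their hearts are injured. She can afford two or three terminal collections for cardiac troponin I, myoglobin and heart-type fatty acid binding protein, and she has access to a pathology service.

Collect at about 24 and 48 hours, adding 6–8 hours if possible.

**1. Why bleed mice that look healthy?**

Heart cells can leak markers days before signs appear. A sample at peak exposure may precede the damage, while one taken during lethargy may be normal because release has subsided in a heart that remains injured.

**2. Why does she need both main times?**

Laboratories disagree on whether troponin subsides after 36 hours or stays high at 48, and the pair covers either pattern. These times may not suit her antifungal, so she should check with a time course from 2 to 72 hours when animals and humane endpoints permit.

**3. What should she accept as evidence of injury?**

She should look for troponin above that of time-matched vehicle controls, all bled identically without cardiac puncture. The other markers offer support but also come from skeletal muscle. Routine histology can miss the damage, so she should save tissue in glutaraldehyde for electron microscopy. Negative blood results apply only to the times tested.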